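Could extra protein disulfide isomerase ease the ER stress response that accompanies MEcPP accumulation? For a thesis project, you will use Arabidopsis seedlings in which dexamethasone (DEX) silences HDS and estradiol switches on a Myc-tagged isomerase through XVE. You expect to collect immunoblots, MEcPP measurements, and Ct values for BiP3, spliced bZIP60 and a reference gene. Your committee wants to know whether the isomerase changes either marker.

Include the DEX-treated parent, with and without estradiol, in your first experiment, and judge the isomerase by how differently the two lines respond.

**Question 1. Why can't uninduced isomerase seedlings serve as the only control?**

They differ from induced seedlings in both isomerase production and estradiol exposure. Estradiol alone reduces MEcPP-triggered induction of BiP3 and spliced bZIP60, by an unknown mechanism that requires neither XVE nor the transgene. An isomerase that did nothing would thus appear protective. A strong Myc band, reduced HDS protein and the usual MEcPP level would give no hint of the mistake.

**Question 2. How should the seedlings be treated?**

Raise biological replicates of these groups side by side.

| Group | Line | Day 9 after germination | Day 11 |
|---|---|---|---|
| 1 | Parent | Matched DMSO spray | 15 μM DEX |
| 2 | Parent | 30 μM estradiol spray | 15 μM DEX |
| 3 | Isomerase | Matched DMSO spray | 15 μM DEX |
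| 4 | Isomerase | 30 μM estradiol spray | 15 μM DEX |

Collect tissue on day 14. Avoid supplying estradiol continuously from germination, which stunts even parental seedlings. Add groups without DEX if the committee also wants to see that DEX raises the markers.

**Question 3. How do the Ct values become an answer?**

Subtract the marker Ct from the reference Ct in every replicate, and call the group averages y1 to y4. The parent's shift, y2 − y1, is what estradiol does alone in log2 units. As long as that action is equal in both lines, (y4 − y3) − (y2 − y1) is what the construct adds. Fit a two-way ANOVA and report this genotype × estradiol interaction with its confidence interval.

When the shifts are alike, write that there is no evidence of an isomerase effect, however large both drops are. When they clearly differ, test an empty-vector XVE line, and credit the isomerase with the part that activating XVE does not reproduce.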